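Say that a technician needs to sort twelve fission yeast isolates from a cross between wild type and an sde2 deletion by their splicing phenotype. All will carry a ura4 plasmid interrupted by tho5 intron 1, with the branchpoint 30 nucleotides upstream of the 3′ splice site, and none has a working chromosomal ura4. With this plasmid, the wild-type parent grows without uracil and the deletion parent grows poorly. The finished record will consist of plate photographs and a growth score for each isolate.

**1. When does a reporter like this one become a poor choice?**

It becomes a poor choice when it is carried over to an immunoblot or an RT–PCR gel. A weakly spliced construct can give little product even in wild type, making the mutant's defect hard to see. Such work calls for a reporter of intermediate strength.

**2. Does the technician need a second construct?**

No. Growth is the only thing being scored, and this plasmid already distinguishes the parents by growth. A weak reporter is the right tool for that purpose. An intermediate one would let both parents grow and make the isolates harder to sort.

**3. How should the isolates be scored?**

Adjust the cultures to equal density and spot fivefold dilutions on plates with and without uracil, including both parents on each plate. Photograph them after three days at 30°C. Record isolates that grow like the wild-type parent as having its phenotype, and those that grow poorly without uracil, like the deletion parent, as having the mutant phenotype.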